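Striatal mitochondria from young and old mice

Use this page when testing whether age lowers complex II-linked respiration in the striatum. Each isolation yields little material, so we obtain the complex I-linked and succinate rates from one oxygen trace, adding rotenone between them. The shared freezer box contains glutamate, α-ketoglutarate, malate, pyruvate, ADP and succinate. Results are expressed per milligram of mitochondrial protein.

1. Load 10 mM glutamate with 2 mM malate. Glutamate removes oxaloacetate, a complex II inhibitor.
2. Keep α-ketoglutarate out. Its effect outlasts rotenone addition, probably through oxaloacetate, and can depress succinate respiration enough to erase an age difference.
3. Add 2 mM ADP and 10 mM pyruvate to measure complex I-linked respiration.
4. Add about 1.5 µM rotenone to block complex I, then 10 mM succinate. Compare ages at this plateau.
5. When material allows, run α-ketoglutarate separately and compare plateaus, because the size of the suppression is not well established.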